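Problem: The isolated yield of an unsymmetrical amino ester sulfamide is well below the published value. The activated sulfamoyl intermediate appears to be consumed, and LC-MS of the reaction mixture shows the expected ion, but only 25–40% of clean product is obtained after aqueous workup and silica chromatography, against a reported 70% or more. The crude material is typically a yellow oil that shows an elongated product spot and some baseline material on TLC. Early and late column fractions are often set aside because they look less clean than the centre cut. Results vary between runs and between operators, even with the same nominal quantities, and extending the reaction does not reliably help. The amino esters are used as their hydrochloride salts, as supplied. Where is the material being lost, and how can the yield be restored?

Most is probably lost on the column, in the tail and set-aside fractions. Quantitative NMR of the crude, with an internal standard, shows whether the loss comes before or during chromatography.

- If the crude yield is high, assay and repurify the side fractions, and flush with 10% methanol in dichloromethane. Next time, dry load onto a short column and stain the plates, or crystallise.
- If it is low, re-extract the washes at pH 3 to 4. Sulfamides are weakly acidic, so avoid hydroxide and carbonate washes, which can also hydrolyse esters.
- If the washes hold nothing, suspect damp or incompletely neutralised hydrochlorides, allowing the intermediate to decompose. Dry the salts, allow one extra equivalent of base per salt, and premix for 15 minutes in dry solvent.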